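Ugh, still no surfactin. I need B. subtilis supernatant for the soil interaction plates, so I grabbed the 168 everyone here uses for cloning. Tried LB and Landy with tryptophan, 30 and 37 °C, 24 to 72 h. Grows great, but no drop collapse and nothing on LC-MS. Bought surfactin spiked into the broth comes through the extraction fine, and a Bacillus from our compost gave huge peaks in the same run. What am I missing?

It's the strain: 168 doesn't make surfactin. It has the srfA operon but carries a frameshift in sfp, whose product activates the synthetase, so no medium or incubation time will rescue it. Your spike and compost isolate show that the extraction and LC-MS are fine.

1. The easiest fix is to get NCIB 3610, its undomesticated relative, from the Bacillus Genetic Stock Center. Request a matching srfAA mutant too, so you can attribute plate effects to surfactin. ATCC 21332 is another good producer.
2. If you need the 168 background, obtain an sfp-repaired derivative or integrate a functional copy at amyE. This also restores other Sfp-dependent products, so plain 168 isn't a surfactin-specific control.
3. To start this week, use your compost isolate, bearing in mind that it may also make fengycins or iturins. Alternatively, spike purchased surfactin into 168 supernatant at about 10 to 100 µg/mL, alongside a solvent control.

With a producer, grow 50 mL of Landy in a 250 mL flask at 30 °C and 180 rpm for 48 hours, check drop collapse, then spin and filter through 0.22 µm PES. Keep the pH near 7, for example with 100 mM MOPS, because surfactin precipitates in acidic broth and gets thrown out with the pellet.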